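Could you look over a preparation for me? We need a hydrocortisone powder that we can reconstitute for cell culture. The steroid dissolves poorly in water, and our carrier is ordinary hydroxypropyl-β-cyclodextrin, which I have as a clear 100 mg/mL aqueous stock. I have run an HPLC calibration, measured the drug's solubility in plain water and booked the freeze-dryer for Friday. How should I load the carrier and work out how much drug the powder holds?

Most people would stir excess drug in the aqueous stock and freeze-dry the clarified liquid, and that is the right choice for you.

This routine can fall short with insoluble, crosslinked cyclodextrin nanosponges. Little dissolved drug reaches the network, and loaded particles that settle are thrown away. Those carriers can do much better when soaked in concentrated ethanolic drug and collected on a filter. Your cyclodextrin, however, is uncrosslinked and dissolved. It draws hydrocortisone into solution, and the complex stays in the liquid you keep. Water also favours binding, so I would proceed as follows.

1. Add hydrocortisone to the stock until some remains undissolved.
2. Stir at room temperature for about 48 hours, checking by HPLC that the dissolved concentration has levelled off.
3. Filter out the leftover crystals and freeze-dry the filtrate.
4. Dissolve a weighed portion and assay it. Subtract the drug mass from the dry sample mass to obtain the carrier mass.
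5. Report percentage loading as 100 × drug mass / carrier mass, naming that denominator.

Finally, confirm that the powder gives a clear solution at your working concentration.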